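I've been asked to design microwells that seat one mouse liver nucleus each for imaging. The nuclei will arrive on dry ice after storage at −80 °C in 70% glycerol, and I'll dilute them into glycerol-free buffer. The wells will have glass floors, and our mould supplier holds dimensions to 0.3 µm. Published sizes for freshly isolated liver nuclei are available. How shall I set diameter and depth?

Fabrication error would be most people's first concern, but 0.3 µm is small beside a nucleus. I'm less sure about borrowing dimensions from material that hasn't been through what mine will. Washing away a storage medium resets the liquid, while the specimen may stay altered.

Nuclei from one human line can remain about a quarter narrower and a third lower after this kind of storage and dilution. With no known mechanism, I can only suspect that liver nuclei follow suit. If they do, published sizes would give me roomy wells that might admit pairs, and I'd probably blame the loading concentration.

I'll therefore base the mould on nuclei that have had the real storage and shipping. I'll ask the sender to measure at least 20 fresh nuclei and freeze the rest of that preparation. Then I'll measure at least 20 thawed ones, in the same final buffer on glass, both promptly and at my working delay. Diameter will come from the averaged long and short axes, and depth from calibrated stacks. Clearance goes on last, and if the thawed sizes vary widely, I'll order more than one well size.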